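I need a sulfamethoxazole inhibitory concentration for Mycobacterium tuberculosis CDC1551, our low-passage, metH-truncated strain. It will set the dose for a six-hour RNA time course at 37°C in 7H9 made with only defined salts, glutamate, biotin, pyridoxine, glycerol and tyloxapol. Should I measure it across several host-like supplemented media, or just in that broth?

A single simple medium makes me pause, because effects that need an extra demand can disappear. Depleting the export protein SEC23A, for instance, barely slows transport until cells carry heavy cargo loads.

For this strain, the relevant extra would be vitamin B12. It represses MetE, the methionine synthase substituting for MetH, and so traps folate and increases sulfonamide susceptibility. That's why broth can mislead about macrophages, which appear to supply it.

But that mismatch requires an outside supply of B12, and my time course has none. Any B12 that the strain makes itself should affect MetE similarly during the calibration and the experiment. I'll use just that broth, with twofold dilutions and the usual drug-free control.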